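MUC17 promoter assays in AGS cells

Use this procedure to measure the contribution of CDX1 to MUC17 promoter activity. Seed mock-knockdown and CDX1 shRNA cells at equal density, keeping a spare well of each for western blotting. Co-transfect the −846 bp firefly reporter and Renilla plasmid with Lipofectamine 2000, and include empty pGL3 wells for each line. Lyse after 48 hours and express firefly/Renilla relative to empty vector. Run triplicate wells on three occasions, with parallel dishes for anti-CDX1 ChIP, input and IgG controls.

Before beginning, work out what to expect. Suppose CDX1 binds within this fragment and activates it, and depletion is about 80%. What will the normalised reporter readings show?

AGS cells also express CDX2, which recognises much the same AT-rich sites as CDX1 and could support the promoter after knockdown. To hide the effect entirely, however, CDX2 or the remaining fifth of CDX1 would have to keep those sites almost fully active. Given that CDX1 activates this fragment and most of it is removed, partial buffering is more likely, which affects the size of the drop without changing its direction.

Expect the normalised reading to be lower in CDX1 shRNA cells than in mock-knockdown cells. Renilla corrects for transfection efficiency, and each line's empty pGL3 wells account for backbone activity. The mock cells should read well above the empty-vector value of 1, and the depleted cells should fall between that value and the mock reading. Do not expect the fall to be exactly 80%, since other factors also drive the promoter.

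Compare the lines using the three independent experiment means. The western blot should confirm depletion, and ChIP should show promoter enrichment over IgG that weakens after knockdown.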